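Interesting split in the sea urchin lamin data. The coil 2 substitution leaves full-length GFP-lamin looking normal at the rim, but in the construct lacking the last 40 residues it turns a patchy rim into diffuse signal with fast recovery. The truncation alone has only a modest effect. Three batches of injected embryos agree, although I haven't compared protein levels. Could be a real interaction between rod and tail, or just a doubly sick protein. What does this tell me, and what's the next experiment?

My best bet is that the truncation removes the CaaX membrane anchor, unmasking an assembly defect that farnesylation hides at the rim. That wouldn't require any direct contact between rod and tail.

Next I'll change just the CaaX cysteine to serine, with and without the coil 2 substitution, and compare rim signal and FRAP alongside the existing four constructs at matched mRNA dose, stage and brightness.

- If this reproduces the split, anchor loss explains it. Adding CaaX back to the truncated mutant should restore the rim.
- If only the truncation does it, I'll map those 40 residues with smaller deletions that retain CaaX.
- If an anti-GFP blot shows low levels or cleavage, instability becomes likelier. I'll run that first, since free GFP would also look diffuse and fast.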